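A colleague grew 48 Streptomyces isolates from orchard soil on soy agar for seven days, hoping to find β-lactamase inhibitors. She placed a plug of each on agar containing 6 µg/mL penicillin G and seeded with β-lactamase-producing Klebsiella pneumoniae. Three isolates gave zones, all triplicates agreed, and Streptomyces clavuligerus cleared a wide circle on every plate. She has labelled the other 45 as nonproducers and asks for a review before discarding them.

She should keep those isolates and retest them with ten times as much penicillin. Her dose suits strong clavulanic acid producers but can miss weak ones, probably because partly inhibited enzyme still destroys enough penicillin to protect the lawn. S. clavuligerus makes too much inhibitor to expose this gap, and triplicates simply repeat it.

She should pour matched plates at 0, 6 and 60 µg/mL, adding 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar, and apply fresh day 7–8 plugs to each. The lawn must remain confluent at 60, and sterile plugs must give no zone. If growth thins, she should use the highest dose that allows an even lawn.

Clearing only at 60 suggests a weaker or scarcer inhibitor, while clearing at both 6 and 60 also marks a candidate. A zone without penicillin indicates an antibiotic, so her three hits need this comparison too. Candidates require confirmation by nitrocefin assay. Isolates that remain blank are "not detected," with medium, age and doses stated.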